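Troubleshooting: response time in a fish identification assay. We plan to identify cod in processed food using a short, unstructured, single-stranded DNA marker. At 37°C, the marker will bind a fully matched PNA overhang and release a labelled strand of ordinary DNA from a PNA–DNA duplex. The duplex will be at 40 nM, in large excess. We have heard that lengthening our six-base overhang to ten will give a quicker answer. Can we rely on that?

**What happens with six bases.** In the unstructured sequence family for which this behaviour is established, a six-base toehold falls short of full speed at 37°C. The rate keeps rising through ten bases, where the rate constant only approaches 10⁵ M⁻¹s⁻¹. The familiar plateau near six belongs to all-DNA reactions at room temperature. An early reading can therefore make a slow reaction look like a sample with little cod.

**How dependable the change is.** Ten bases is the best first choice for a matched DNA input, although the gain with your marker and buffer could differ.

**What to do.**

1. Estimate the time to 90% reaction as 2.3/(kC), where k is the rate constant and C the duplex concentration. For ten bases, trying 10⁵ and 3 × 10⁴ M⁻¹s⁻¹ gives about 10 and 32 minutes.
2. Run six-, eight- and ten-base versions beside a no-marker control for at least an hour, continuing until each levels off.
3. Adopt ten unless a shorter version is at least as fast, and schedule readings from its measured 90% time.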